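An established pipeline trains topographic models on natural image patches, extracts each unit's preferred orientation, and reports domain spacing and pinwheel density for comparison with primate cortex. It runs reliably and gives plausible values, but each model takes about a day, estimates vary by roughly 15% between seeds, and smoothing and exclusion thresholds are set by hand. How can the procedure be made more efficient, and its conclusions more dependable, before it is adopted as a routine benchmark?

Fix the measurement first, then reduce training cost and spend the savings on seeds. Scoring the wrong map or setting thresholds by hand can bias every run, and averaging won't remove that.

1. Check retinotopy. The sheet stands in for cortex only if it maps visual space smoothly throughout. Topographic ICA does so only locally, so its domains can vanish in visual space. For such models, plot units at their fitted receptive-field centers, colored by orientation and unsmoothed, and test clustering against orientations shuffled among those centers. Compare spacing and pinwheels with cortex only if domains survive.

2. Calibrate, including that test, on synthetic maps with known spacing and pinwheels, matched to your sheet size and noise. Choose the smoothing, as a fraction of domain spacing, and the exclusion rule that best recover the truth, then freeze both.

3. Reanalyze saved models with those settings. If the spread shrinks, it came from the analysis. If each map holds only a few dozen pinwheels, limited area may explain much of it, and larger sheets will help.

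4. Profile one run. Cache whitened patches, batch seeds on a GPU, and stop when the map stabilizes, checking that rule against a few full runs.

5. Match seed counts to the claim. With a 15% standard deviation, ten seeds give a 95% interval of about ±11%. Detecting a 20% difference between models at 80% power takes about ten each, and a 10% difference about 36.

6. Process primate maps identically, report pinwheels per squared spacing, and confirm that rankings survive modest threshold changes.

7. Include shuffled and filtered-noise controls. Bandpass noise also gives densities near π, so score spectral peak width and orientation selectivity too.

Adopt the benchmark once it includes the retinotopy check and reproduces its rankings on fresh seeds.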